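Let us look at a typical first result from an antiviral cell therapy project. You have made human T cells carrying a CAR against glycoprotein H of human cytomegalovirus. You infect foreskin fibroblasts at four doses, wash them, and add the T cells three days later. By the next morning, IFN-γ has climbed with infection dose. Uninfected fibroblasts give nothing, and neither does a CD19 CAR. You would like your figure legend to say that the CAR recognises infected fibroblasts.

Before writing that, ask where else glycoprotein H is. It sits on free virions, which can trigger a CAR directly, and higher doses yield more of them. Your controls stay negative either way, and washing cannot remove progeny released overnight.

So leave out the fibroblasts. Give 50,000 T cells purified virions at zero and 0.5 to 8 infectious units per cell, and measure cytokines at 24 hours. Run your CAR, the CD19 CAR and non-transduced cells, with anti-CD3/CD28 as the positive control. If only your CAR responds to virus, it recognises virions. You can then measure supernatant genomes by qPCR and compare wells at matched counts. Similar cytokine levels mean virions could explain your curve. Don't subtract, because the stimuli may not add.

Your legend needs separate evidence about the cells. Stain unpermeabilised fibroblasts for glycoprotein H, and show lysis beyond that caused by control T cells. If virions activate the CAR, or remain untested, describe the IFN-γ as a response to antigen on cells, virions or both.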